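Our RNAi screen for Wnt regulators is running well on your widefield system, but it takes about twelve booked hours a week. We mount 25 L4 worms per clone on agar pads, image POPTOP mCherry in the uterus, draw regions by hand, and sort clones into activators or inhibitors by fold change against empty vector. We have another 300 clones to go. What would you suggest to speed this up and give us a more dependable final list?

First, label clones only as raising or lowering POPTOP. In the L4 uterus it can rise with nuclear POP-1, so losing an activator like LIT-1, which drives POP-1 export, can mimic losing an inhibitor. This varies with tissue and stage, so check which way reducing lit-1 moves your signal.

For speed, do a first pass on 10 to 12 synchronised L4s per clone, after subsampling your existing data to check that this recovers your hits. Replace pads with a glass-bottom 96-well plate and about 5 mM levamisole, and tile at 10x with fixed, unsaturated exposures. Without a motorised stage, put several clones on separate pads on each slide.

Batch the analysis offline in Fiji or CellProfiler. A fixed-size region placed with one click on the vulva in brightfield is quick, and avoids the bias of thresholding on mCherry, which loses dim animals.

Include several empty-vector wells and pop-1 RNAi in every session. Subtract background and rank clones against that day's control variation, treating the well as the replicate, since fold change alone ignores noise.

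Retest the best 30 or so blind, with 25 worms on three separate days, and sequence the inserts. Check stage and uterine anatomy, because delayed or missing tissue can mimic regulation, and use POPFOP or an unrelated mCherry reporter to exclude general transgene effects. Before calling activators or inhibitors, image uterine GFP::POP-1 and score an independent readout, such as seam cell number (indirect evidence for the uterus). A bright hit with excess nuclear POP-1 and fewer seam cells may actually promote signaling. Leave uncorroborated hits unclassified.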